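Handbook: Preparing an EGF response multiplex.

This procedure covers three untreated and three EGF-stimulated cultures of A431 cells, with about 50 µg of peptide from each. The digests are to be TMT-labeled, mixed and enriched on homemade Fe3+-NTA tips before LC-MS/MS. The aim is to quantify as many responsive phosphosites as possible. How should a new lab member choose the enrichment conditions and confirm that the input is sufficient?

The usual approach is to borrow the buffer and recovery figure from unlabeled samples, which overlooks that TMT-labeled phosphopeptides can flow through Fe3+-NTA uncaptured. Weaker retention caused by the tag is the probable explanation, though leftover reagent or overloading could contribute. Neither high specificity nor normal reporter ratios will warn you, since the first describes only the eluate and the second survives a loss shared by all channels.

1. **Split a practice digest, labeling one half and mock-labeling the other.** The mock half shows what you would lose without TMT. Desalt both.
2. **Load equal amounts of each in the house buffer and in 0.5% acetic acid.** This milder load is the first remedy to try, and running it alongside shows whether it helps. Equilibrate its tips with 0.5% (v/v) acetic acid at pH 3.0. Match the planned pool size so that capacity is tested too.
3. **Complete each enrichment, keeping all flow-throughs and washes.** Escaped peptides will be in those tubes. For the milder load, wash with 1% trifluoroacetic acid in 80% acetonitrile followed by 0.5% acetic acid, elute in 200 mM ammonium dihydrogen phosphate, and desalt.
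4. **Re-enrich what you kept and calculate the share of phosphopeptide signal that escaped.** Shares are comparable between halves, whereas intensities and identification counts are altered by labeling.
5. **Compare the halves to locate the problem.** Additional loss with TMT alone implicates the label or its by-products. Matching losses direct you to the buffer, handling or capacity.
6. **Compare labeled standards spiked before and after enrichment.** This gives absolute recovery, including the loss of peptides that would fail to bind in either round.
7. **Choose the buffer and input from the labeled results, since these represent your samples.** Retain the house buffer if its losses are small. Change to 0.5% acetic acid if it loses less and specificity remains acceptable, and scale the cultures to that recovery.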